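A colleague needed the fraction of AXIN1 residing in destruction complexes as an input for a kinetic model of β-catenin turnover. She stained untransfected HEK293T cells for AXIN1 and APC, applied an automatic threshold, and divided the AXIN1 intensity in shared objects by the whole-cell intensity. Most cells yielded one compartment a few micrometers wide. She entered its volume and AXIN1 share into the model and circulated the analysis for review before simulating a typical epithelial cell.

Neither parameter is ready to use, because the compartment may be an E1B-55k aggregate. This adenoviral protein is built into the HEK293 lineage and sweeps AXIN1, APC, DVL2 and tankyrase, at native expression, into typically one 1–4 µm perinuclear mass. Nobody knows whether that mass degrades β-catenin. Its brightness can also push an automatic threshold above smaller foci.

She should establish its identity by E1B-55k co-staining, since experience varies across laboratories and location is insufficient evidence. She should threshold against cells without E1B-55k, make a filled 3D mask with a margin for resolution and misregistration, and detect dim foci only after excluding it. For at least 100 cells per condition, AXIN1 can then be divided into E1B-associated, other punctate and diffuse fractions. The diffuse fraction is not necessarily free AXIN1, as native complexes may be unresolved.

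Two independent E1B-55k siRNAs, with a control and an immunoblot around 72 hours, will test whether the compartment disperses. The model's final inputs should come from a WNT-competent line lacking E1B-55k, because sequestration can distort the other fractions too.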